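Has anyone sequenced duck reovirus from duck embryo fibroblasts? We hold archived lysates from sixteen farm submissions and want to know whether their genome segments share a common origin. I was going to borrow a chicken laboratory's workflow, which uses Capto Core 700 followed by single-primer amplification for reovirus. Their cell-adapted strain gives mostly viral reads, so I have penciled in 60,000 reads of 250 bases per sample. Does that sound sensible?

Borrowing the yield of an adapted strain is the usual shortcut, and it can overstate what field isolates give by tenfold or more. In chicken cells, that workflow typically leaves them at around 1–5% viral reads. The resin captures only material under about 700 kDa, and amplification still copies the host RNA that remains. Duck cells are also full of rRNA, so expect a similar problem.

Keep the resin, but deplete the extracted RNA before reverse transcription. Use DNA probes matching duck 18S, 28S and mitochondrial RNAs, followed by RNase H, DNase I and a bead cleanup. Check any chicken probes against the duck sequences, especially the mitochondrial ones.

Depletion usually pushes chicken-cell preparations beyond 50% viral, but I cannot promise that in duck cells. Split a few extracts, deplete half of each, and map the reads to duck and virus.

Then request 200 × genome length / (read length × pass rate × measured viral fraction). For 23.5 kb, two-thirds passing and a provisional 10%, that means about 280,000 reads apiece.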